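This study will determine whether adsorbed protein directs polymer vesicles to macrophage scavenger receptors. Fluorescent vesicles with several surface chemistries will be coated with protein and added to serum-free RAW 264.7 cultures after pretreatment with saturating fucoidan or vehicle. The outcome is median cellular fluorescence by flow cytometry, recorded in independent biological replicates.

Because fucoidan can itself raise vesicle uptake and thereby conceal blockade, every chemistry will also be tested bare under both pretreatments. Within each replicate, we will calculate R = fucoidan signal / vehicle signal from background-subtracted medians. The primary test will be the interaction between coating and fucoidan on log fluorescence. A bare increase with a coated decrease will support protein recognition, whereas similar increases will not. A bare increase with no coated change will be reported as possible masked blockade. No general correction factor exists, so none will be applied.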